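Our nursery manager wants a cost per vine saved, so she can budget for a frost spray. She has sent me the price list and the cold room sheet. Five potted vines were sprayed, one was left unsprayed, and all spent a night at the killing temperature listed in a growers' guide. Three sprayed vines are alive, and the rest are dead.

To count vines saved, I must subtract those that would have lived anyway. The guide's temperature might rest on one plant, and our single dead control is unsurprising even if half normally survive. Fisher's exact test gives a one-sided p of 0.5, so the spray may have saved none. I will tell her that these counts cannot support a cost yet. Next I will randomize a repeat that allows for surviving controls, with about 26 vines per group to distinguish 90% from 50%. If the spray helps, I can divide cost per vine by the survival difference.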